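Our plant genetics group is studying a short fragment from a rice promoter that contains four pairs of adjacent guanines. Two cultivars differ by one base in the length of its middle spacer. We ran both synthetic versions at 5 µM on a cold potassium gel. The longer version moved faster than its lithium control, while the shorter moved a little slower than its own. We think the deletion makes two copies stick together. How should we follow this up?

Bands on a native gel arise from charge, size and shape acting together. Changing a spacer can reroute the loops of a two-tetrad quadruplex, and that alone can move a single strand from ahead of unfolded DNA to behind it, where dimers also travel. Both variants could be monomers.

Anneal each and refrigerate for a fortnight, then compare imino NMR spectra. Several of eight peaks lying above 12.0 ppm suggest one strand, while a cluster under 11.7 ppm suggests more. After transfer to D2O, a two-tetrad monomer's imino region empties straight away, but multimers keep some signal overnight. Lower the DNA tenfold, and separately the potassium, to see which peaks gain ground. Those are monomeric.

NMR may reveal association that barely exists at 5 µM. At that concentration, scan temperature up and down at 0.2°C per minute, reading 295 nm. A lag between the curves would support your idea, and matching curves would weigh against it.

These guides come from thymidine loops without flanking bases, so verify your natural fragments' folds by two-dimensional NMR.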